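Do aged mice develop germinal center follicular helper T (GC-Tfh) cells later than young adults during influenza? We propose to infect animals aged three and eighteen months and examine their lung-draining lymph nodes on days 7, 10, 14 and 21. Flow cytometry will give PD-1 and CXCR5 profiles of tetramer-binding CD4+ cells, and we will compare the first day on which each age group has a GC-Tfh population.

These profiles arise as activated T cells raise PD-1 and CXCR5, a process that is under way before any germinal center is built. By days 6–7, some cells are high for both while holding only intermediate Bcl6. Once GCs mature, the same region of the plot contains cells with far more. Two age groups could therefore fill the gate on the same day and still reach the GC stage at different times. The early mismatch is not seen uniformly across labs, so we will assess it separately at each age.

1. GC formation will anchor the comparison. For every age and day, we will enumerate GC B cells and inspect nodes from parallel animals for GL7+ IgD-negative zones.
2. We will partition tetramer-binding CD44^hi CD4+ cells into CXCR5-negative, intermediate and high populations. Young and aged samples will be run together, and neither boundaries nor acquisition settings will change between days.
3. We will quantify Bcl6 antibody staining as mean fluorescence intensity in each population and in the same animal's naive CD4+ cells. A percent-positive readout could miss the change in level that interests us.
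4. We will derive the index (high − naive) / (intermediate − naive) from those means. An index of about 1 places the high population at the intermediate level. Because the index lacks a validated threshold and its denominator could differ by age or day, the underlying means will accompany it.
5. We will compare day 7 with each group's own GC peak.

In a group whose high population appears only with GCs, conventional gating will define onset. In a group whose early cells already have peak Bcl6, GC counts and images will define it. In a group whose early cells are intermediate, onset will be the first day with both increased Bcl6 and demonstrable GCs. We will compare the ages using those dates.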